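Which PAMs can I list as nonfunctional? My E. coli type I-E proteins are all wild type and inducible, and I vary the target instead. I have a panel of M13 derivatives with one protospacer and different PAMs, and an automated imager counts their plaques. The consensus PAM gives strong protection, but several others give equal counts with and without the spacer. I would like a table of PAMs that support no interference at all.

You can't fill that table yet. A poor PAM weakens interference much as a damaged subunit does, and plaques can miss either. The likely reason is that repeated infections let phage outrun partial defence, which better counting cannot fix. Plasmid establishment is decided in a single cell.

Clone the protospacer with each PAM into a compatible vector. Include the empty vector and a consensus-PAM target carrying a known seed escape mutation. Induce cas and guide expression before making cells competent. Electroporate about 10 ng of each plasmid into spacer-bearing and no-spacer cells, using at least three independent batches, and select for it.

Within each batch, calculate I = log10(empty/target) from colonies per microgram, then subtract the no-spacer value. Expect roughly 2 for the consensus, with the escape behaving like empty vector.

Any reproducible, spacer-dependent reduction makes a PAM functional. List one as undetectable only when its confidence interval includes zero and excludes about 0.5. That margin is unvalidated and the supporting evidence is modest, so run a known weak PAM alongside.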